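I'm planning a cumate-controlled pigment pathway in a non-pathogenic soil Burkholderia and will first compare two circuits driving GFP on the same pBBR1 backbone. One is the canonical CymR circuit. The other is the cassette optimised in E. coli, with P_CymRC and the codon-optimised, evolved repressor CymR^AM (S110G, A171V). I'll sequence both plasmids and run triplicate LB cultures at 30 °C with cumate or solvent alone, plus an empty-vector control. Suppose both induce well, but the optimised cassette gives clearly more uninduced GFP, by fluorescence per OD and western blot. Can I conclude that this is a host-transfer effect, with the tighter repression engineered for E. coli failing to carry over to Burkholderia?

The extra GFP would probably be real. Your empty vector accounts for autofluorescence, the western rules out a purely optical artefact, and sequencing excludes a damaged repressor or operator in the starting plasmids. Good induction also shows that cumate gets in and that both repressors function. A shared backbone makes a large copy-number difference unlikely.

Your uninduced cultures do contain solvent, and LB supplies aromatic compounds that a soil Burkholderia can convert into others. An evolved repressor might respond differently to these. I know of no reason to expect that from these two substitutions, though, and a response to host metabolites would itself be a kind of host effect.

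The harder problem is that the cassettes differ in more than their repressor's two amino acids. The promoter and operator arrangement affect GFP output, and codon optimisation can alter how much repressor is made. A stronger promoter can give more uninduced GFP with equally good fold repression. Dividing by induced output helps to recognise that, but it cannot tell you whether the difference depends on the host.

For that, you need to know how these two plasmids rank in E. coli, and your design never measures it. The optimised cassette was improved relative to its own starting construct, in its own vector and assay. That does not establish that it is tighter than your canonical circuit on pBBR1. It could be the leakier of the two in both organisms, giving exactly your result without anything having been lost in transfer.

So you could report higher basal expression in your Burkholderia, but calling it a host-transfer effect risks blaming the host for a property of the construct. Run the same two plasmids in E. coli alongside, with the same medium, temperature and solvent, comparing both basal GFP and fold induction. Your interpretation is supported if the optimised cassette is tighter there and loses that advantage in Burkholderia.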